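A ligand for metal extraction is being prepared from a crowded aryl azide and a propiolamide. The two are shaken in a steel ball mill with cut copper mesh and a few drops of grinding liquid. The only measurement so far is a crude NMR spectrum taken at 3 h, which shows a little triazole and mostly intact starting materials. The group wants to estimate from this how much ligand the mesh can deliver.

Begin with what produces that signal. In a simple model, conversion is X = 1 − exp(−kct), where k reflects substrate reactivity, c is the available Cu(I), and t is milling time. One spectrum fixes only the product kct, so it cannot establish a ceiling.

Crowding makes k small, leaving c and t to adjust. The mass of mesh does not tell you c, because nearly all of it is Cu(0). Since the metal needs oxidizing, a reductant looks unhelpful. However, its surface acquires oxides in air, and sodium ascorbate may liberate Cu(I) from them and preserve it. This mechanism remains a hypothesis.

At low conversion, X ≈ kct, so gains in active copper and time multiply. A roughly threefold gain from ascorbate, followed by a doubling from longer milling, can make a poor reaction useful.

Therefore, charge two jars with alkyne, 1.5 equivalents of azide, grinding liquid and mesh at eight times the alkyne's mass. Add 1.0 equivalent of sodium ascorbate to one. Mill at 30 Hz and assay against an internal NMR standard at 3, 6 and 8 h, going longer if product is still accumulating. Experimental support is narrow, so base your estimate on these measured curves.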